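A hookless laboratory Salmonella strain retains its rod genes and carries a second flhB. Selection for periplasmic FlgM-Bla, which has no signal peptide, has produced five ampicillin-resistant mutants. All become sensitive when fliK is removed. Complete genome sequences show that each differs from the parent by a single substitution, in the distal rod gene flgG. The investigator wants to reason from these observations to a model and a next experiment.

The usual approach reads resistance as flagellar export and FliK dependence as a sign of a longer structure, and its flaw is that either observation can arise another way. When common flhB mutants are masked, secY (prl) alleles can send the reporter through Sec, while impaired FliP, FliQ or FliR pores can let FliK act with nothing to measure. Here, however, each genome has only a flgG change. Sec and the pore are unaltered, so the usual reasoning applies.

Resistance means that the fusion reaches the periplasm. FlgM is a late substrate, so the apparatus has switched. The switch requires FliK, which acts efficiently once the structure it travels through is long enough. No hook is available, and the only altered protein is a rod subunit. The natural model is therefore that mutant FlgG builds an overlong rod that satisfies the ruler.

Move each allele into the fresh parent and confirm resistance. Then isolate basal bodies and compare rod lengths with the parent's by electron microscopy. The model predicts longer rods in the mutants.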